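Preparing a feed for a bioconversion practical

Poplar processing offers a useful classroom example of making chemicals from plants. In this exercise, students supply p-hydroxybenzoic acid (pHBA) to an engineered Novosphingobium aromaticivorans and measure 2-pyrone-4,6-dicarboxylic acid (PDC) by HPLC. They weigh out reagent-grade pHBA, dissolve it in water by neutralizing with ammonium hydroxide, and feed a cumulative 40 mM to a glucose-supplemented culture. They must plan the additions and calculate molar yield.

Direct neutralization is appropriate here. It becomes troublesome with crude oils extracted from alkaline biomass liquor at pH 2, where accompanying acids apparently consume base and can leave several ammonium ions for each pHBA. These students start with the reagent-grade compound, so there are no accompanying acids to remove. Neutralization takes about one equivalent of ammonia and contributes about 40 mM ammonium. With ordinary pH control, the added total should remain comfortably short of the roughly 100 mM at which conversion starts to weaken.

Prepare the stock as described and deliver it in four additions of 10 mM each. Confirm that each has been largely consumed before making the next, so that pHBA in the vessel stays below 20 mM. Large single doses may convert incompletely.

At the end, multiply the PDC concentration by the culture volume, add any product withdrawn in samples, and subtract any present initially. Divide by the total moles of pHBA supplied. A healthy culture should approach one mole of product per mole of substrate, with little pHBA or protocatechuate remaining.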